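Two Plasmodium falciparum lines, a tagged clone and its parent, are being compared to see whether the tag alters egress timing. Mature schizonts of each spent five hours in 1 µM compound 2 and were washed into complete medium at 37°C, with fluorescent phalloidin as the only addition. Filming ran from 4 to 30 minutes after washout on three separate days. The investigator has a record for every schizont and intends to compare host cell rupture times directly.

The direct comparison is appropriate. Egress timings become misleading when E64 is included to hold porated cells intact. That inhibitor also delays vacuole rupture and poration, roughly doubling their time from washout, and may obscure differences between lines. Here phalloidin was the only addition, so the cells ran through egress without a protease block and the existing films can be used.

1. Set time zero at washout, adding the four minutes before filming to each video timestamp.
2. Score host rupture for every schizont. Keep cells already ruptured in the first frame as rupturing at or before four minutes, because dropping them would make a fast line look slower.
3. If earlier events are wanted, score vacuole rupture by differential interference contrast as a sudden loss of contrast with more distinct, mobile merozoites. Score poration as phalloidin entry. Poration normally precedes host rupture by seconds, so give host rupture as its upper bound wherever the frames miss it.
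4. Plot the cumulative fraction ruptured against time, and report the fraction still intact at 30 minutes.
5. Confirm that the curves have levelled off, and lengthen future recordings if they have not. Most control ruptures should fall roughly between 7 and 21 minutes.
6. Calculate the clone's median minus the parent's median for each day. Report the average difference and its uncertainty, treating days as the replicates.
7. Confirm any abnormal egress morphology in schizonts never exposed to compound 2 or another PKG inhibitor.

The arrest lasted equally long in both lines, and the measured difference needs no adjustment. Laboratories have had mixed results on the E64 delay, so anyone adopting the inhibitor in later work should check it by filming one culture with and without it. The present comparison can go ahead as planned.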